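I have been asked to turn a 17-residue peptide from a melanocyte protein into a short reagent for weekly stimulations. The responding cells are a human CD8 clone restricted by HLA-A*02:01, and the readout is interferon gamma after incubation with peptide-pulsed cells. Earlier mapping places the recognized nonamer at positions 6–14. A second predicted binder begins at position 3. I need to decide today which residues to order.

A T cell dose-response curve can depend on residues outside the nine-residue core when the presenting groove is open at both ends, as it is in MHC class II. There, native residues as far out as P-4 can add severalfold to potency, and glycines only partly stand in for them. For a class II epitope I would keep four upstream residues by default, even if they overlapped another register.

This clone, however, sees HLA-A*02:01, a class I molecule. Its groove is closed at the ends, with pockets that hold the peptide's own amino and carboxyl termini. An upstream extension would generally have to be trimmed away before the nonamer could bind properly, so I have no supporting flank to preserve.

I will order positions 6–14 with free termini, which also eliminates the predicted binder starting at position 3. Then I will run the usual titration against the 17-mer, with unpulsed cells as the background control, and choose a working concentration on the plateau.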